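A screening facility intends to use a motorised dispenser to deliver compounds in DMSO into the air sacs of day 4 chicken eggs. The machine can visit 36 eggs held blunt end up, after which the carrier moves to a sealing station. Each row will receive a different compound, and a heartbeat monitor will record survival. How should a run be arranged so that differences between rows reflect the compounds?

Survival after air sac dosing depends on what happens to the egg afterwards. Early chick embryos given DMSO are known from practice to die more often when left upright for even a few minutes, and a motorised needle does nothing to remove that wait.

Let N be the number of eggs, t the time per injection and s the further time until they are sealed and laid down together. Egg i then stands for (N − i)t + s after dosing. Early rows wait longest, so compound identity is confounded with standing time. Shuffling the positions would spread the losses among compounds without preventing them.

No safe wait has been established, so both terms should be minimised. Setting N to one removes the first, and sealing on the spot minimises the second. This is the routine already used successfully by hand.

Therefore load a single egg, dispense 20 µl onto its inner shell membrane, seal it with melted paraffin and lay it flat before loading another. Incubate horizontally, with turning, before and after the run.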